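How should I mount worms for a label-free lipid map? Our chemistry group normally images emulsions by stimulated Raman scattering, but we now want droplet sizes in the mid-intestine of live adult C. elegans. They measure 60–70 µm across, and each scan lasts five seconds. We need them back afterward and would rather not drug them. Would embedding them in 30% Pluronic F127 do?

You also need to flatten them to about half their thickness. Otherwise, expect around 120 µm of crawling per scan, which distorts the droplets. Light pressure over 40 µm spacers still leaves a couple of dozen microns.

Suspend 30 µm polystyrene beads in chilled F127, push the coverslip down until it rests on one layer of beads, and let the slide warm. Friction then limits movement to a micron or two, and ten-minute sessions are well tolerated.

Not every lab gets this result, so verify it with repeated scans of several worms.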